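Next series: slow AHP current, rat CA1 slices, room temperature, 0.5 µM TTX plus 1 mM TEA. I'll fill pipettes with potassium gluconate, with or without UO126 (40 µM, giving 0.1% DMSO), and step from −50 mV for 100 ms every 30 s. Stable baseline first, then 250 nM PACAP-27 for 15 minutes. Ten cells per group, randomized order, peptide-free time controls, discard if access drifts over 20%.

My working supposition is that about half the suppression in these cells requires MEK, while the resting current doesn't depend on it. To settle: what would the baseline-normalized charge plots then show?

My first thought is the solvent, since the inhibitor pipettes may be the only ones containing DMSO. To mislead me, it would have to remove a large part of the PACAP response itself. At 0.1% that is unlikely, and any steady effect on amplitude is absorbed into the baseline. I'd match it in the control pipettes, without expecting the answer to change.

I also wonder about rundown, because the slow AHP current can fade with gluconate and mimic suppression. It would need to be large over 15 minutes to obscure a halved response, and the stable baseline and peptide-free controls would expose that.

On your supposition, then, I expect both plots to sit at 100% before PACAP and decline over several minutes, with the UO126 group falling about half as far. For illustration, if controls lose 80% and settle at 20% of baseline, UO126 cells should lose about 40% and settle near 60%. Time controls should stay close to 100%. Normalization forces the baselines to coincide, so I'd look for the resting current's independence from MEK in similar raw baseline charges and stability during inhibitor dialysis.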